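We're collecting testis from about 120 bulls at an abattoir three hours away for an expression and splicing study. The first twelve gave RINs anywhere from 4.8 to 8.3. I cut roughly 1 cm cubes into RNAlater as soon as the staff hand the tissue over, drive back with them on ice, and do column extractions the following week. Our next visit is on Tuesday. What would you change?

I'd cut much smaller pieces first. RNAlater penetrates a 1 cm cube too slowly, so the centre degrades before it is protected. The other likely cause is a variable delay between slaughter and handover, followed by overloaded columns or incomplete homogenisation.

For Tuesday, I'd do the following:

- Ask for each testis as soon as it comes off, aim for preservation within 30 minutes of slaughter, and record the actual interval.
- Cut through the tunica and take parenchyma from the same position each time, avoiding the mediastinum. Use a fresh blade for each bull.
- Put slices 2 to 3 mm thick, about 50 to 100 mg, into prefilled tubes with at least ten volumes of RNAlater. Take three per bull and check that they are submerged.
- Keep them cool on the drive and at 4°C overnight, then drain and store at −80°C.
- Homogenise about 20 mg thoroughly in TRIzol or similar, separate the phases, and clean up on a column with DNase, since testis is rich in DNA.

Before then, re-extract the surface and centre separately from two or three poor samples, if you have leftovers, alongside one good sample. A better surface points to penetration. If both parts are poor, suspect the handover delay or storage, and if both improve, it was the extraction.

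If you can borrow a dry shipper, snap-freeze a second set on site and switch to that if thin slices still disappoint. Poor RNA from both sets would mean negotiating earlier access on the line.

For splicing, aim for RINs of at least 7, because degradation with poly(A) selection creates a 3′ bias that can resemble isoform differences. If many remain around 5 to 7, use rRNA depletion for the whole study. Either way, include RIN, collection day and age in the model, and check Tuesday's RINs before collecting the rest.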